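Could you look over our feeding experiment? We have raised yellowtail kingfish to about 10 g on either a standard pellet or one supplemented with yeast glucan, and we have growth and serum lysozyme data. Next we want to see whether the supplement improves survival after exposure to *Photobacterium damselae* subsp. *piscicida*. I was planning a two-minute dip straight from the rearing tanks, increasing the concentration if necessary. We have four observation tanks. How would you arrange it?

With ethical approval, anesthetize every fish and nick its tail with a scalpel, 1–2 mm, just before dipping. This makes deaths track concentration. Unwounded kingfish mostly survive short dips even at 10⁷ CFU/mL, with scattered losses that would obscure any dietary benefit. The evidence is slim, so pilot nicked and intact fish at 10⁴–10⁷ CFU/mL, aiming for 60–80% control mortality. Mark both diet groups and mix them equally in all four tanks, since uninjured tankmates rarely become infected. Add nicked, sham-dipped fish to watch for spread. Benefits confined to skin or mucus may go undetected.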